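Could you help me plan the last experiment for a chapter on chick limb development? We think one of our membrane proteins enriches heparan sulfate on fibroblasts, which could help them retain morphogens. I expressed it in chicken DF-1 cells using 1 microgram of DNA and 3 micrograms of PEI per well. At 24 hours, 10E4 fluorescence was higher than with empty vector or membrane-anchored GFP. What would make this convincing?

Surface staining after PEI transfection reflects what remains after the reagent has promoted proteoglycan uptake. Your protein could therefore beat both controls simply by helping cells keep what they had, even with 3 micrograms in every well.

I would set up seven conditions: your three plasmids with Lipofectamine, the same three with PEI, and untreated DF-1 cells. Treat the lipid set as primary, and detach everything at 24 hours without trypsin.

Look at the empty vectors first. Their distance from untreated cells shows what each reagent does alone. Should the lipid move the signal, replace it with electroporation. Next, confirm that similar amounts of your protein reach the surface by both routes, using a probe with no affinity for heparan sulfate.

Across independent transfections, compare the test-to-vector ratios of background-corrected medians. Your enrichment claim is supported if both routes give an increase that passes the untreated level. If only PEI does, and the signal just approaches that level, describe a PEI-dependent effect suggesting protection. The evidence for protection is narrow and comes from human cells, so yours need their own test.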